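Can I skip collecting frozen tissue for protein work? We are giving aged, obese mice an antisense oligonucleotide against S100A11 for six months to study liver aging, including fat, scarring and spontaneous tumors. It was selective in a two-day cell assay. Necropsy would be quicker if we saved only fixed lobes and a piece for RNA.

Keep the frozen tissue. Chronic S100A11 knockdown can partly deplete liver S100A10 protein, which RNA measurements and brief assays overlook. Whether antisense treatment does this is uncertain, so compare both proteins in dosed and control animals by paralog-specific western blot.

Losing S100A10 curbs scarring but promotes tumors in fatty liver, so you might overstate the fibrosis benefit and miss cancer protection. If it falls, silence S100A10 alone in comparable aged mice. Results for steatosis are mixed across labs, and that group will show which way yours respond.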